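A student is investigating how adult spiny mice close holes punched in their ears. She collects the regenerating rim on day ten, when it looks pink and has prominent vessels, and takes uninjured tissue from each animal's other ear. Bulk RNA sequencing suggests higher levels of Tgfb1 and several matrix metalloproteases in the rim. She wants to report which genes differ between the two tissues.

Bulk RNA comes from every cell in a sample, including those inside its vessels, so a transcript can rise simply because cells carrying it have gathered there.

**Question 1. When could red cells explain a rise in growth factor transcripts?**

They could when they are nucleated, express those genes and accumulate in the tissue, as described for adult newt blastemas. Agreement among laboratories is incomplete, so with such an animal you should check by assaying purified erythrocytes and locating the transcripts in sections.

**Question 2. Do the prominent vessels call for that work here?**

They do not. Spiny mice are mammals, and their mature red cells have no nuclei. The mechanism is absent even though the rim is well supplied with blood.

**Question 3. How should she proceed?**

She should run the usual differential expression analysis on the counts, include animal as a pairing factor, and control the false discovery rate. Genes that pass can be reported as higher or lower in regenerating ear tissue. As with any bulk comparison, naming the cell type responsible would take localization.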